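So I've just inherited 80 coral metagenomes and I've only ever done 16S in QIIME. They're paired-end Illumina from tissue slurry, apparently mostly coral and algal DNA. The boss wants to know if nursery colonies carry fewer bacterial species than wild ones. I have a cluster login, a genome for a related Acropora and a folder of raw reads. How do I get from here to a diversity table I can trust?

I'd remove host and algal reads, profile with Sylph, and compare richness at equal bacterial depth. Pilot six samples first.

- Trim with fastp, then run Bowtie2 against Acropora plus Symbiodiniaceae genomes, keeping pairs where neither mate maps.
- Profile against GTDB. Leftover reads will still include coral, so don't count them all as bacterial.
- Check any blanks for contaminants, subsample to equal estimated bacterial depth, and profile again.
- Merge with sylph-tax, calculate richness and Shannon in R's vegan, and compare groups accounting for site and batch.
- Stricter human read filtering can sharply cut Sylph richness by dropping rare calls, real or false. Coral may differ, so check your conclusion holds under both default Bowtie2 and --very-sensitive-local with mates unpaired.

Many coral bacteria lack reference genomes, so cross-check with SingleM, whose marker OTU tables will feel familiar from QIIME. If rarefaction curves are still climbing steeply, 16S on leftover DNA will answer the question better.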